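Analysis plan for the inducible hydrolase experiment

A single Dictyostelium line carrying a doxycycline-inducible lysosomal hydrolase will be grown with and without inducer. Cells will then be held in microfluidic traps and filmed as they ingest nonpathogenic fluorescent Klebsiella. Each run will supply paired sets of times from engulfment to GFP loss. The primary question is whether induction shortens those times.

Destruction times in sparse cultures are only 3–5 minutes, leaving little room to detect shortening. We will therefore first slow the uninduced cells, fixing the lowest harvest density within 2–5 × 10⁶/mL that gives a 15–20 minute median with normal motility and uptake. This calibration is necessary because the effect may vary between strains. Both arms will be harvested at that density, since denser controls could mimic acceleration. Each run will contribute 100 × uninduced / induced Kaplan–Meier area over 0–75 minutes. Values above 100 will indicate faster destruction in dense cultures.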